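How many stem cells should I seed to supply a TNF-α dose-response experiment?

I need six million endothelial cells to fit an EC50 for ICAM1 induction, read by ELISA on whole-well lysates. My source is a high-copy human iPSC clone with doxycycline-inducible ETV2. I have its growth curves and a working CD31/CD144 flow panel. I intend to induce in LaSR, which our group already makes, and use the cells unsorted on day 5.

Best answer: Seed about two million, but change your induction medium first. With ETV2 driven in LaSR, most of the harvest may be nonendothelial. A lysate averages over everything in the well, so your EC50 would describe a mixture, however many cells you started with.

Bare DMEM/F12 can bring purity above nine in ten. Leave out insulin, which lowers that fraction and is already present in LaSR's Advanced DMEM/F12 base.

Put single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². The following day, when they almost cover the surface, begin three days in DMEM/F12 containing just 1 µg/mL doxycycline. The count will drop. You regain it by transferring about 30,000 cells/cm² to collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

For day 5, the input needed is roughly your target divided by four, or 1.5 million before allowing for spares. Experience differs between labs, so pilot both media and use your own double-positive fraction and yield in the final budget.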